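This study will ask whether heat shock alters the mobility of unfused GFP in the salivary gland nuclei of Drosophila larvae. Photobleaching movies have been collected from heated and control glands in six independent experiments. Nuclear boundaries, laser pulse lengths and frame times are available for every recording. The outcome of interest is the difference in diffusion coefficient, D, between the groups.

Conventional analysis fits a single D, which can drop when a few percent of molecules become slow and bleach deeply, even though the remainder diffuse normally. Because published findings on such a pool conflict, the analyst must test for it in these glands. We will simulate the recorded bleach and delay, initially fitting one component per group. A slow pool will be retained only where it eliminates a residual pattern reproduced across experiments, with particular attention to early frames. Fast D and slow fraction will then be separate outcomes, with confidence intervals from resampling experiments.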